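A fly anatomist would assume that any big sex difference must show up in the named brain compartments. I read that the strongest ones lie in male-enlarged patches that don't follow those borders. Measuring by compartment blends each patch with unaffected neighbours, and the difference fades.

Fabry mouse kidneys teach me something similar. Enzyme therapy lowers one class of stored lipid but hardly touches the hydroxylated classes, and nobody knows why. Add them together, and a better treatment looks much like a worse one. In both cases, the customary unit of measurement includes a lot that isn't changing.

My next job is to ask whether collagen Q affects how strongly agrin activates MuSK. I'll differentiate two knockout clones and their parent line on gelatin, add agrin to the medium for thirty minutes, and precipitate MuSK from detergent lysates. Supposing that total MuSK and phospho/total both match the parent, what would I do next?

My unit is customary too: everything in the cell, whether or not the stimulus gets there. Such a total can hide what happens in its active portion. Surface MuSK corresponds to the enlarged patches and the treatable lipid, and internal MuSK to the rest.

One difference matters. My perturbation moves the boundary between the pools. From the few data available, I should expect only about three fifths of normal surface MuSK, with more phosphorylation per receptor there. I could wrongly write off collagen Q, and no fixed background subtraction would save me.

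So I'll measure the surface pool in each line, using sister dishes without agrin to avoid induced internalisation. I'll label with impermeant biotin, quench, lyse, pull down with streptavidin and normalise MuSK to transferrin receptor, including a no-biotin control. With everything relative to the parent, I'll multiply phospho/total by total MuSK and divide by surface MuSK, replicate by replicate. My figure will show overall phosphorylation, surface abundance and this per-surface index side by side.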